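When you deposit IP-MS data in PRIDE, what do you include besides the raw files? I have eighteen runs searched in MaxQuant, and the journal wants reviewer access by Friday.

Besides the eighteen raw files, include the search results and enough information to repeat the analysis:

- Zip the MaxQuant combined/txt folder, including proteinGroups.txt, peptides.txt, evidence.txt, msms.txt, parameters.txt and summary.txt.
- Add mqpar.xml and the exact FASTA searched, including any tagged bait sequences.
- Provide a table linking each raw file to its bait or control, condition and replicate, using the paper's sample names. SDRF format is preferred.
- Include the Perseus, SAINT or other enrichment table behind your figures.

Upload with the PRIDE Submission Tool. Have a title, description, keywords, sample and data processing protocols, species, instrument, modifications and lab head details ready. State the MaxQuant version, database release and FDR thresholds.

MaxQuant text output normally goes in as a partial submission, which still gets a PXD accession and reviewer access and satisfies most journals. A complete submission needs mzIdentML or mzTab results with the associated peak lists, so I'd only convert if the journal requires it.

Submit today, because processing can take up to about five working days. If Aspera is blocked by your firewall, use FTP or Globus. Keep the dataset private, test the reviewer credentials when they arrive, and give them to the journal with the accession.

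If you're still waiting on Thursday, email PRIDE support and send the editor your submission reference, explaining that access will follow.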